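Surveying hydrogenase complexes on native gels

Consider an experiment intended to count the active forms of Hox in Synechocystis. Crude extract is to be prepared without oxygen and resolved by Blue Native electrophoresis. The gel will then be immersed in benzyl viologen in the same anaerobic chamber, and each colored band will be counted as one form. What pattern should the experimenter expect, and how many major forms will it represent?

The bands on an activity gel show only the forms that stain under the conditions supplied. With benzyl viologen in typical chamber gas, about 3.6% H2, expect two prominent Hox bands, near 165 and 140 kDa. Under 100% H2, a third appears near 210 kDa with either benzyl or methyl viologen. The proposed count would therefore miss a major form. Insufficient hydrogen is the probable reason, though extract, load and staining time may contribute.

A sound survey begins with anoxic extract and an anoxic gel run with 1 mM DTT. After extract has been shaken in air for 30 minutes, even pure hydrogen fails to show the largest of these bands. Load three sections equally from one extract, each beside a hox deletion control. Bands absent from that control are Hox activity.

Stain the first section with 1 mM methyl viologen under 100% H2, in a sealed vessel flushed at a safely vented station. This displays the major forms. In air-exposed extract, the same combination of dye and gas also reveals a 165 kDa band that the chamber stain misses, so adopt it whole before varying it.

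Stain the second section with 1 mM benzyl viologen under 100% H2, which adds several faint bands to the inventory. Stain the third with that same dye in chamber gas, and compare these two after equal times. Then allow the third to develop further before moving it into pure hydrogen.

Agreement between the two sections shows that chamber gas suffices for that extract and dye. Bands that emerge during the extra wait are slow stainers. Those that emerge only after the move were present but required richer gas, and any still missing under both gases call for a different explanation.

Use the chamber stain when the aim is simply to show that Hox is active. To count forms or declare one absent, use the pure hydrogen stains.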